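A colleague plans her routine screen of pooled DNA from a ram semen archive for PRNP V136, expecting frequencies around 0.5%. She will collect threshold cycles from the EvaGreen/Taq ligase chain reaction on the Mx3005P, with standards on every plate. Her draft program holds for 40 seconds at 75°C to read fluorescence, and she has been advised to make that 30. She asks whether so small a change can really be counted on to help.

Yes, it can. For this assay on this cycler, the 30-second hold delays wild-type background by about two cycles and gives detection and quantification limits roughly a third of those at 40 seconds. The mechanism is unsettled, but the benefit does not depend on knowing it. Her draft would serve for typing single rams, whereas at 0.5% it gives away sensitivity she may need.

She should not look for the gain in the slope of her standards, because efficiency is the same at both settings. It lies in the wider separation between weak positives and wild type.

Some background will persist, and limits obtained with the old timing will no longer apply. Her first plate should carry about 25 wild-type samples, giving a mean Ct, m, and standard deviation, s, plus known genomic mixtures for accuracy. With standards fitted as Ct = a + b × log10(frequency), the new limits are 10^((m − k × s − a)/b), with k set to 3 for detection and 10 for quantification. She should change the hold to 30 seconds now and screen the archive against those limits.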